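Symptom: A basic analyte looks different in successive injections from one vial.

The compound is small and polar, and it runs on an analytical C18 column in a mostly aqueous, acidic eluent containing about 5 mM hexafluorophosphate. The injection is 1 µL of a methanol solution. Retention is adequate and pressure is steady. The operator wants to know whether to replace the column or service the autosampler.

Raise the hexafluorophosphate to about 20 mM and make up the sample in mobile phase before changing any hardware. Where neither is allowed, halve the injection to 0.5 µL.

Retention that relies on a dilute counterion can be unusually sensitive to sample solvent. Less than 0.1% of the column's void volume can cause erratic shapes, even for a well-retained peak. The plug may disrupt the counterion equilibrium around the analyte, but that explanation is unproven. New parts would leave these conditions unchanged.

To verify the repair, equilibrate the column and overlay roughly six injections at the top concentration, using the intended diluent and volume. Widths, shoulders and tailing should agree, along with areas. If they do not, test the diluent against mobile phase at the same load, and then vary volume while holding mass fixed, to tell solvent effects from overload.

Correct excessive retention with extra organic solvent or heat. The 20 mM figure is a starting point drawn from nicotine on one column brand, so confirm it for each method.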